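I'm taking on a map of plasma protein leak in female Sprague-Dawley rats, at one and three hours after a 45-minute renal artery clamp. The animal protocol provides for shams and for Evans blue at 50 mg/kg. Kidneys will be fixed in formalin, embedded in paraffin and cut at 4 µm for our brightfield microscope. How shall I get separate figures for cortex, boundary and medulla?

It is tempting to use the colour that will already be there. But I'd be looking through a tiny fraction of the organ's depth, after alcohols and clearing agent. Any label handled that way might drop below visibility while the molecule it follows stays put.

For this dye, those are unproven explanations of a qualitative finding: leaked blue can be missing from sections even when the organ is deeply coloured. I couldn't have guessed the other half, which is that intravascular blood stays blue. A dye score might thus show three nearly intact zones when albumin is everywhere.

The leak map must come from an albumin antibody, then. After quenching peroxidase, I'll use rabbit monoclonal at 1:1000 in 10% goat serum overnight at 4 °C, peroxidase secondary at 1:400 for 50 minutes, and diaminobenzidine for five. Shams should show only light vascular and droplet staining, and injured tissue without primary should be clear. For each zone I'll report the percentage of tubules with brown lumens or diffuse brown cytoplasm. I'll still inject the dye five minutes before release, reading it on the bisected kidney for overall leak and in an adjacent unstained section for returning blood.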